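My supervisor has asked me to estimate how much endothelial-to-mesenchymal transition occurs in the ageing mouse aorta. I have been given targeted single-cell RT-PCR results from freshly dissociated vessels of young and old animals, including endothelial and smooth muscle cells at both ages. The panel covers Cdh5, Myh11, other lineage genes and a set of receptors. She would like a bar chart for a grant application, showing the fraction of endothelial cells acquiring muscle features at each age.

I need to define an ordinary endothelial cell before I count unusual ones. With preamplification, all aortic endothelial cells may register some Myh11. Excluding positives could leave me nothing, while calling them transitional could push both bars to the ceiling. This background is not well studied and might be carried-over RNA, so I will look for it in our young animals first.

For each age, I will compare Myh11 in good-quality, Ptprc-negative, Cdh5-positive single cells with that in true muscle. My starting threshold will be the mean of the two median Ct values, provided the distributions leave a gap there. Cells with higher Ct values or no signal count as endothelial if Gpr116 and Eltd1 generally agree and Lgr6 and Mrgprf stay low. Borderline cells get their own category.

Cells strong for both gene sets are suspected doublets, so I will revisit their images. Even those that look single need separate evidence before I claim a transition.

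I will chart these categories by age and see whether shifting the threshold one or two cycles changes the picture. Faint Myh11 alone will not count as transition.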